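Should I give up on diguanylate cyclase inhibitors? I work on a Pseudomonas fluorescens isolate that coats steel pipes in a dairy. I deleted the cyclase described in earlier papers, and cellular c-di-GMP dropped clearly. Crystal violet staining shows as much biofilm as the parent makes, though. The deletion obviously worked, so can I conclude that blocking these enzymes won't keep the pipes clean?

Not yet. You have shown that this copy supplies much of the pool. A paralog contributing very little could still control attachment, and an inhibitor might block both.

Search your isolate's genome by protein similarity, since gene names miss copies. Disrupt each hit and measure c-di-GMP and biofilm separately. Above all, keep mutants whose c-di-GMP looks normal, because one may lose its biofilm. If none does, combine deletions before rejecting the family. Results are mixed across labs, so check any assignment in your isolate by restoring the gene.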